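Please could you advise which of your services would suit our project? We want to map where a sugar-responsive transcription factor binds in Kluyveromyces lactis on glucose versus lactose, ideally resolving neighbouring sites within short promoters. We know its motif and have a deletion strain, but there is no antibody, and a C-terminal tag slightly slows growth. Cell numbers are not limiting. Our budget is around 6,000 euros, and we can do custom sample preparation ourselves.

I would recommend ChIP-exo, or the related ChIP-nexus, using a strain with a better-tolerated tag. Both can separate sites a few tens of base pairs apart, which standard ChIP-seq usually merges, and their need for plenty of cells is no obstacle for you. They can miss occupied sites, so check that your known targets are recovered.

The tag needs attention first, since slower growth suggests impaired function. Try an N-terminal 3xFLAG or V5 tag with a flexible linker, at the native locus under the native promoter. Compare growth and two or three target transcripts with the wild type and deletion on both sugars, then confirm enrichment by ChIP-qPCR.

For the main experiment, I would use:

- Three biological replicates on each sugar, plus two untagged controls on each, making ten libraries.
- About 50 to 100 mL of culture per sample in 2% sugar, harvested at an OD600 of 0.6 to 0.8.
- Fixation in 1% formaldehyde for 15 minutes, added directly to the culture because washing can alter sugar signalling.
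- Around 5 to 10 million read pairs per library.

The alternatives suit different circumstances:

- UV footprinting (CPD-seq) needs no tag or antibody, as it detects how binding alters pyrimidine dimer formation at individual motifs. You would irradiate wild-type and deletion cells on each sugar, plus naked DNA. It requires adjacent pyrimidines in the motif, deep sequencing and custom analysis trained on known sites. Some footprints are too weak to detect, so pilot it first.
- DAP-seq uses recombinant protein on genomic DNA, so it needs no tagged strain. It maps potential sites but cannot show how occupancy changes with sugar.
- ChEC-seq offers high resolution without an antibody, but needs a larger MNase fusion and a free MNase control.
- Standard ChIP-seq is the simpler, cheaper option if identifying bound promoters is enough, with your motif suggesting the likely sites.

If neither terminus tolerates a tag, consider UV footprinting or a custom antibody, validated against your deletion strain. An antibody takes a few months and could mean dropping to duplicates.

Your budget is plausible if you prepare the strains and chromatin yourselves, subject to a quotation covering ten libraries, sequencing and analysis. Please confirm ChIP-exo availability and buffer requirements before harvesting, and pilot one tagged and one untagged sample first.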